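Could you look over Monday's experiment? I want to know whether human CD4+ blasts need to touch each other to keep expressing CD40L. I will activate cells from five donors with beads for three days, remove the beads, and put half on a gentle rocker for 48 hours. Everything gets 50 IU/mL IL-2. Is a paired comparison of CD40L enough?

Add CD25 and ICAM-1 to your panel, because I expect rocking to lower both, even with that IL-2. Less CD40L could then reflect weaker activation. Use identical plates, volumes and densities, and stain at the split and at 48 hours. Take each marker's median intensity over all live singlets and compute log2(rocked/still) per donor. If it falls below zero, describe any CD40L change as a joint effect of agitation, contact and activation, then try LFA-1 blockade without rocking. Not every lab sees this dimming, so pilot it first.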